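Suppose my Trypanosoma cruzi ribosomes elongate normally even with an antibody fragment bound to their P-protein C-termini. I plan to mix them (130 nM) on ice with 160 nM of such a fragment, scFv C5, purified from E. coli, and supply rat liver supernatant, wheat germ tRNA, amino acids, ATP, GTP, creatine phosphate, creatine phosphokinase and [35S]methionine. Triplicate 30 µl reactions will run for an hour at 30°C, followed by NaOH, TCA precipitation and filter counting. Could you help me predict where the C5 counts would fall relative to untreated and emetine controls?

I'll start with what ends up on the filter. With no added message, incorporation should come mainly from ribosomes extending chains on the mRNA that copurified with them. NaOH releases methionine from charged tRNA, so the TCA-precipitable counts should mostly represent peptide. Emetine blocks elongation and defines the floor. If C5-bound ribosomes elongate normally, binding itself gives me no reason to expect fewer counts.

I do wonder whether the bacterial preparation could suppress incorporation some other way. At 160 nM, a fragment of about 30 kDa amounts to roughly 5 µg/ml, or 0.15 µg per reaction. Even 10% contamination would contribute only about 15 ng of other protein. To matter, that would have to outrun creatine kinase and a typically millimolar creatine phosphate reserve, or disable the synthetases in a much larger amount of liver protein. That seems unlikely, particularly as the supernatant brings its own ATPases. Buffer carryover should also be small from a reasonably concentrated, dialysed stock.

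RNase is the contaminant I would take most seriously, because traces can act catalytically. However, it would need to damage a substantial share of the messages before the already loaded ribosomes ran off, and much of that incorporation should occur early in the hour. Liver supernatant also has nuclease activity of its own, so the added amount would have to be appreciable against that background. Nothing here suggests such a dirty preparation.

I therefore expect the C5 counts to be about the same as the untreated counts and well above the emetine counts. Setting untreated at 100% and emetine at zero, I would put C5 near 100%, within the scatter of the triplicates.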